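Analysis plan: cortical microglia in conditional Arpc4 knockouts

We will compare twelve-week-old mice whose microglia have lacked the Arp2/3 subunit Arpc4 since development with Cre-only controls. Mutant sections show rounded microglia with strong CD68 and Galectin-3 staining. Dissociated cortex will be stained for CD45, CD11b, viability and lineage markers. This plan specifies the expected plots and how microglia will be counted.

A quick CD11b-high count could mistake marker loss for cell loss. Despite their reactive appearance, we expect mutant microglia to remain CD45-low and divide into control-like and markedly CD11b-low populations.

We will gate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and inspect the full CD11b range against a fluorescence-minus-one control. If the CD45-low band splits, we will count both populations and report low/(low + high) per mouse, with both markers' intensities in each gate. Because this expectation rests on limited evidence, we will also test for a small CD45 increase.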